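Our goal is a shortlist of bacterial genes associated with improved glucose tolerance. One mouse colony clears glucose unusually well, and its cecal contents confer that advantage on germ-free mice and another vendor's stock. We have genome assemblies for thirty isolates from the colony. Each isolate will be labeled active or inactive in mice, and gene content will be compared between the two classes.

Labels will come from adding isolates back to donor-colony mice after an antibiotic has durably erased their advantage and been withdrawn. Germ-free and other-vendor mice, despite responding to whole contents, may lack an isolate's partners. Screening there could mislabel active strains and distort the gene comparison.

Using saline-dosed controls from the donor colony, we will score glucose curve areas as (isolate − antibiotic-only) / (untreated − antibiotic-only). Activity requires a reproducible shift toward untreated values. Since supporting evidence is narrow, we will first verify that pooled isolates restore tolerance.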